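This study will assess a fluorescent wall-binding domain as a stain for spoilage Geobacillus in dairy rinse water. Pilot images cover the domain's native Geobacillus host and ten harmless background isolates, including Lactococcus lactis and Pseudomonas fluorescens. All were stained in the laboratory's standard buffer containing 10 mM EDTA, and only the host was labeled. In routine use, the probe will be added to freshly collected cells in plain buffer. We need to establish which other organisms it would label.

The ten dark isolates will be classed as unresolved. EDTA releases lipopolysaccharide and disrupts S-layers, so the pilot may have removed ligands that would cause cross-reactions in routine use. The primary outcome will be labeling of untreated cells.

1. We will divide every culture into untreated and EDTA-treated portions. No isolate will be exempt because it is Gram-negative or lacks the expected wall ligand.
2. Washed exponential-phase cells will receive about 0.16 µM probe in 50 mM Tris-HCl, pH 7.4, with or without 10 mM EDTA. We will start with one hour at 37°C, followed by two washes.
3. Controls will comprise the tag alone and a binding-site mutant. The mutant must fail to label the native host before we use it to check unexpected positives.
4. Fluorescence will be matched to phase contrast, and only intact cells will be scored, since debris can bind probe.
5. Each isolate will be classified from both portions. Signal only in untreated cells will count as an EDTA-sensitive cross-reaction. Signal in both will also count and is consistent with an anchored ligand, although the ligands could differ. Signal gained with EDTA will suggest masked or occupied sites. Absence from both will be reported as no detectable binding to that strain.
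6. Where EDTA removes labeling, we will also pretreat cells, wash them and restore divalent cations before staining. Recovery would favor a cation requirement, whereas continued darkness would favor ligand loss.

Evidence for these false negatives comes from qualitative imaging of a single S-layer homology domain, so we will assume nothing about their frequency with our probe. The paired portions will test that directly, though they will not identify a ligand. Any claim about killing by the parent endolysin will require a separate assay, because labeling and killing can diverge.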